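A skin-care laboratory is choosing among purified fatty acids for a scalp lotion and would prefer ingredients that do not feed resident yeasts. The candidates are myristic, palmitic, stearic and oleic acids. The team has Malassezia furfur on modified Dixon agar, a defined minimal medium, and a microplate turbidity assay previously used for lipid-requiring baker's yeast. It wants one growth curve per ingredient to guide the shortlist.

Start from what makes a well cloudy. Approximately,

OD600 = supplement background + inoculum + growth on leftover lipid + growth on carrier + growth on ingredient.

Only the last term answers the question, and it is informative only if the carrier permits growth. Brij-58, the familiar choice for baker's yeast mutants, fails that requirement. Starved M. furfur does not grow in it even with 1 mM oleic or palmitic acid, and using less Brij does not help. Good nutrients would therefore be shortlisted as inert. Tweens introduce the opposite error because their own mixed fatty acids feed cells. Tergitol NP-40 at 1% allows efficient growth on both acids and contributes none itself. Nonidet P-40 is a different product.

The procedure follows from controlling each term.

1. Deplete leftover lipid, a possible source of the weak growth in older Brij protocols. Suspend colonies in plain water, then shake about 5 million cells per ml for three days at 33°C in minimal medium without lipid or detergent.
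2. Eliminate growth on the carrier by preparing each ingredient at 10 mM in 10% Tergitol. Warm and filter the stocks, and rewarm saturated ones before pipetting.
3. Fix the inoculum by mixing 15 µl of cells, 15 µl of stock and 120 µl of minimal medium per well. Shake at 33°C and read hourly for 72 hours.
4. Remove background by subtracting each ingredient's own cell-free blank. Examine wells microscopically, since palmitic and stearic acids can aggregate. The remaining rise represents growth on the ingredient.
5. Verify the assumptions. Tergitol alone should remain clear, palmitic and oleic acids should perform similarly, and starved cells should restart in Dixon medium in about a day.

The evidence covers few strains, so first run yours in both carriers with and without palmitic acid. Conclusions apply to free acids only. Myristic acid should perform poorly, yet myristate reportedly supports growth as part of a phospholipid.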